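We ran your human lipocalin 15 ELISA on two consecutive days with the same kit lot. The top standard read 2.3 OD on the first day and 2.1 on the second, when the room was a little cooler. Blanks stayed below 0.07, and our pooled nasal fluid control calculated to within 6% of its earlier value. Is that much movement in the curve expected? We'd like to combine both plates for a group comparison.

Yes, that much movement is normal, and I would combine the plates. A drop from 2.3 to 2.1 OD is about 9%, and a cooler room can easily account for it because both antibody binding and color development slow down. Standards and samples shift together, which is why each plate has its own curve. Your low blanks and a control agreeing within 6% are the more useful evidence, since 10 to 15% variation between plates is commonly accepted.

Calculate each sample against the standards on its own plate, using the same four-parameter logistic fit and weighting for both, then apply the dilution factors and pool the concentrations. I would not rescale to the pooled control, because a difference that small could just be noise in the control wells. The usual acceptance checks are enough: duplicate CVs below about 15%, standards back-calculating to within 80 to 120% of nominal, and samples falling within the quantifiable range. Rerun any above the top standard at a higher dilution.

The one thing that affects the comparison is how the groups were distributed. If both appear on both plates, analyze log concentration with group and plate as terms, which absorbs any small offset and gives you a fold difference with a confidence interval. If each group had its own plate, the control is reassuring for a large effect, but a difference of 10 or 15% would be harder to separate from the day. In that case, rerun six to eight samples from each group together, spanning the concentration range, and check that they agree with their original values.

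For future runs, give the reagents 30 minutes to reach room temperature and keep the substrate time constant. Freeze plenty of single-use aliquots of that nasal pool as well, so you can link later plates and kit lots to these two. In the methods, simply report the kit lot, the separate curves and the control agreement.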